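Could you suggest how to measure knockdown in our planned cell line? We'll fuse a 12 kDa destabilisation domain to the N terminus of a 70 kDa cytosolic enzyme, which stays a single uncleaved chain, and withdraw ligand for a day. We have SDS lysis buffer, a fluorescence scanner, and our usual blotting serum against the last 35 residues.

You would be using a reagent made for the natural target to measure an altered one. That gives false losses when the alteration removes what is recognised. Antithrombin binding, for instance, can vanish from cells that keep most of their 3-O-sulfated sugars, because it sees only certain arrangements. Likewise, a serum against a C-terminal tail can entirely miss a denatured protein tagged on that tail, probably because it needs the free end.

Your tag, however, is at the opposite end. The tail and its carboxyl group are unchanged, so use your usual serum. Blot parental cells beside tagged cells with and without ligand, quantify the band near 82 kDa in the linear range, normalise to loading, and report 1 − (without ligand/with ligand).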